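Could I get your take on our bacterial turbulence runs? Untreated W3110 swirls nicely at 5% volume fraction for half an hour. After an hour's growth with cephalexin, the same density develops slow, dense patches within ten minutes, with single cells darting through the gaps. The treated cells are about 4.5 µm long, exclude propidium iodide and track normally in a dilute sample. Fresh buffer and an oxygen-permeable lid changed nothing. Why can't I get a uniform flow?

My best bet is that the treated cells are sticking together through antigen 43, the self-binding adhesin encoded by flu. W3110 can express it strongly, and cephalexin elongation can greatly increase the clumping it causes, even in cells that swim normally. Dilute tracking would miss this because collisions are rare.

Gently dilute a patchy sample a hundredfold and look immediately. Persistent clumps indicate adhesion, while instant dispersal favours the second or third cause below.

1. For adhesion, use W3110 Δflu, which you can make by P1 transduction. Use it for both lengths so that you don't confuse shape with stickiness. Check that the untreated mutant swirls like its parent, and that elongated mutants swim normally and stay dispersed. If it still clumps, try 1% methyl α-D-mannoside to block type 1 fimbriae, and grow at 37 °C to reduce curli.
2. Chemotaxis towards secreted attractants such as AI-2 can gather cells and accelerate sticking. Test a ΔlsrB or smooth-swimming ΔcheY strain.
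3. Longer rods jam at lower densities, though that is unlikely at a true 5%, and elongation can shift your OD calibration. Check the packed cell volume, then try 2%, 3% and 4%.

While you wait for the mutant, cut the cephalexin treatment to 30 to 40 minutes, wash in motility buffer with 0.1 mM EDTA and 0.01% Tween 80, and concentrate just before loading. Use a wide-bore tip to spare the flagella. Antigen 43 is phase variable, so screen six colonies and pick a motile one whose culture stays suspended on standing after treatment.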